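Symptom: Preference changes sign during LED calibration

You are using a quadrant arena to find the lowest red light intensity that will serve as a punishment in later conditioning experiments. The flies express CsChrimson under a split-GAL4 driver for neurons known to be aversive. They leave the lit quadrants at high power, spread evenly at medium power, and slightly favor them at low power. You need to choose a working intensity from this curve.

**Possible cause:** The curve combines the neurons' effect with the flies' response to the light itself. Red light can reproducibly attract empty split-GAL4 flies that carry the effector. An even spread may therefore already reflect avoidance, and treating the zero crossing as the threshold could make you choose more power than you need.

**Remedy:** Build a control curve and read the gap between the two curves.

1. Breed the control from your CsChrimson stock and a stock with both empty hemidrivers, preferably at your driver's insertion sites. This is the critical step. Empty conventional GAL4 can show no attraction under the same conditions and falsely reassure you. Retinal-free flies are not a substitute either.
2. Test both genotypes at every intensity, interleaved, with shared rearing and retinal feeding. Do not assume that one offset fits all settings.
3. Use four 30-second phases: acclimation, stimulation, rest and stimulation of the other quadrant pair. Changing pairs corrects for location only.
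4. For each group, average PI = (number in light − number in dark) / total over the closing five seconds of both stimulations.
5. At each intensity, find ΔPI by subtracting the control mean from the driver mean. Build confidence intervals from the standard error √(s₁²/n₁ + s₂²/n₂), where s and n are each genotype's standard deviation and number of independent groups. Adjust for testing several intensities.
6. Choose the lowest setting with a reliably negative ΔPI large enough for your purpose. Low power drives relative approach only if ΔPI is reliably positive. It is ineffective only if the interval lies within a predefined negligible range.

**Confirmation:** View the genotypes' time courses together and repeat on other days to check baseline stability. If a sign reversal persists after subtraction, try another driver for these neurons and check brain and nerve cord expression.

**Caveat:** Control attraction is not widely documented, and its size on your rig is unknown until measured. If the control stays close to zero throughout, your original curve largely stands.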